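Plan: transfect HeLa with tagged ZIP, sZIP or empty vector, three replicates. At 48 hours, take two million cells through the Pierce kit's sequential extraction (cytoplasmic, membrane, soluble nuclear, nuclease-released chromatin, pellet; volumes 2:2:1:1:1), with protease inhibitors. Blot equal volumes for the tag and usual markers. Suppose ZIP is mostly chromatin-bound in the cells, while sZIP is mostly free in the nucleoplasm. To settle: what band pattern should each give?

Let's draw five lanes and follow each protein through. The first two buffers open the plasma membrane and dissolve membranes while leaving nuclei largely intact. The third extracts soluble nuclear protein, the nuclease then releases chromatin, and the pellet holds what remains.

Could carry-over or early nuclear lysis scramble the pattern? Some free sZIP may leak into the first two fractions, and some may stay behind in residual liquid. To erase the contrast, though, much of the nuclear content would have to move. Two million HeLa cells are routine material for this kit, so we expect minor spillover. Gross failure would show as a soluble nuclear marker in the cytoplasmic lane or histone H3 ahead of the nuclease step.

A more specific concern is that the nuclear extraction buffer can strip loosely bound factors from chromatin. Some ZIP may therefore appear in lane three despite having been bound in the cell, and histone retention would not exclude that. Nearly all of it would have to come off to make ZIP resemble sZIP. We aren't given its binding strength, but partial release would still leave the two distinguishable, so we should avoid treating the lane ratio as an exact bound fraction.

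Finally, equal loading from 2:2:1:1:1 volumes makes the first two lanes look half as strong per cell. We double those signals when calculating shares, while our key comparison, lane three against lane four, is already matched.

So we expect ZIP to be strongest in the nuclease-released chromatin lane, with some in the soluble nuclear lane. The shorter sZIP should run lower and be strongest in the soluble nuclear lane, with little in chromatin. Both should be weak in the cytoplasmic, membrane and pellet lanes, allowing for some early sZIP leakage. Empty vector should give no specific tag band, and the markers should distribute alike across all three transfections.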